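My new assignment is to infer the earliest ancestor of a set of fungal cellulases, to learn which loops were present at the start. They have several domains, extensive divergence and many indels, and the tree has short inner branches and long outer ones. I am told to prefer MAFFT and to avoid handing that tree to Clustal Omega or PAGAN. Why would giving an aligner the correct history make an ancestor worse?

The cause is unsettled, but the effect is clear. In simulated divergent, indel-rich, star-like families, the true guide tree makes near-root ancestors less accurate with PAGAN and Clustal Omega, and almost all the rest more accurate.

I can trace where the tree enters. It fixes the order of merging, that order shapes the columns, and reconstruction takes each column as shared ancestry. That does not explain why the deepest nodes suffer. I cannot blame a wrong reconstruction model, since the loss persists with the true tree, branch lengths and substitution model. Nor are supplied trees harmful in general, because PRANK gains about ten percentage points near the root from the same one.

I can choose without a mechanism. For deep targets, PRANK should get the tree, PAGAN and Clustal Omega should go without, and MAFFT L-INS-i and E-INS-i do best. I will carry that ranking over to real cellulases as my initial assumption. Their several domains call for E-INS-i, so I will put its unedited alignment through FastML with maximum-likelihood indels and read the loops from that ancestor.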